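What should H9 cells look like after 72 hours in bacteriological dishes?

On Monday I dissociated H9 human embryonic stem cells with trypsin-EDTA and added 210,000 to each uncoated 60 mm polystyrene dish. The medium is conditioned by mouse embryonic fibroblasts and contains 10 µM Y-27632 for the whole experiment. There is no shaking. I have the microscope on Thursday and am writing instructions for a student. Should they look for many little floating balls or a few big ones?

The telling detail is that Y-27632 stays in conditioned medium for the entire run. At your density, about 10,000 cells/cm², that combination should produce mostly separate cells attached to the dish. Tell your student to focus on the plastic and look for compact cells with large nuclei.

Floating balls would be a sensible guess if the drug only improved survival. However, ROCK normally restrains myosin phosphatase, keeping myosin II active and junctions firm. Inhibiting it loosens those junctions and somehow also allows attachment. Conditioned medium probably contributes attachment factors, as the same dose in mTeSR does not get cells onto bare plastic.

To document Thursday's result, costain E-cadherin and Oct3/4. Among the Oct3/4-positive cells, calculate the proportion showing a line of E-cadherin against a neighbor. Count about 50–100 cells in at least five areas, repeat for three independent experiments, and compare with Matrigel colonies.

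Attachment has only been described qualitatively, so look through the liquid too. Don't discard scattered cells as differentiated, because they can continue to self-renew this way.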